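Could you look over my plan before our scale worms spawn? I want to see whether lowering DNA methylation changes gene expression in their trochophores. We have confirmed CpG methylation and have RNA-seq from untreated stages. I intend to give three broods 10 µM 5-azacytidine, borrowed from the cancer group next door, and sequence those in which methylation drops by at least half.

Spend the first spawning on a drug comparison. Cytidine analogs behave unpredictably across invertebrates, and yours can wreck development without demethylating. Divide at least three crosses among solvent, 5-azacytidine, zebularine (10, 25, 50 and 100 µM) and GSK-3484862 (5 µM, effective in Nematostella but unproven in annelids). Measure global methylation by shallow enzymatic methyl sequencing. Drop the halving rule, since a usable treatment may remove just a few percent. Keep the lowest dose that consistently demethylates while sparing gastrulation and body plan, and base your replication on that loss.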